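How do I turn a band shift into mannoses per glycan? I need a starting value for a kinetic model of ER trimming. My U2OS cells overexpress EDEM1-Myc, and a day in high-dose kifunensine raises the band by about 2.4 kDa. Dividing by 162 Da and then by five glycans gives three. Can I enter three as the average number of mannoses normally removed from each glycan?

First measure how much of the gap survives PNGase F, because that portion does not belong in your model. Run denatured control and treated lysates, digested and undigested, on a single gel. Put the digests next to each other and verify complete deglycosylation. Then calculate, with gaps in daltons:

Mannoses per glycan ≈ (undigested gap − digested gap) / (162 × 5).

Your division assumes that the polypeptide is identical in both cultures. After lengthy kifunensine exposure, though, EDEM1 can still run high with its N-glycans gone. Its signal sequence is removed slowly, and accumulation of the uncleaved form would add around 2–4 kDa. That could cover your entire shift, so getting a sensible answer of three proves nothing.

If the digested bands coincide, keep three as a rough gel estimate. If they stay apart, use the corrected value, since mannose may still contribute. Do not build delayed cleavage into the model as a fact without direct evidence, such as N-terminal mass spectrometry. Support for the persistent shift is thin and limited to overexpression with long, high-dose treatment, so your own digest must supply the correction.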